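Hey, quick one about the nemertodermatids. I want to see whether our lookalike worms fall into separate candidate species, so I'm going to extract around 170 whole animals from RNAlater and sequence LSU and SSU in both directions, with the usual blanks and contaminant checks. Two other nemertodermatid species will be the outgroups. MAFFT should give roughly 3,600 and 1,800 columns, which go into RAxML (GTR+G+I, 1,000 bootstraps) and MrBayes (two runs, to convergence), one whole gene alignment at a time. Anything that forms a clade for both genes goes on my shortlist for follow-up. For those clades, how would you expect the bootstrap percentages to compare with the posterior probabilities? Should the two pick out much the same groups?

Both support values respond to the same substitutions in the alignment, but in different ways. The bootstrap asks how often a clade survives resampling of the columns, whereas the posterior asks how probable it is given the model and priors. A branch with one uncontradicted change will get roughly 63% bootstrap support, and one with three roughly 95%, while the posterior can approach 1 in either case. Thousands of columns may contain only a few differences between close relatives, particularly in SSU.

If there were no separate species, the ingroup should consist of nearly identical sequences with largely arbitrary branching. MrBayes can occasionally give such a branch a high posterior, especially if the model fits poorly. This matters for tiny internal branches, but is unlikely to create a well-separated cluster with several diagnostic changes in both genes. LSU and SSU are linked in one repeat, so their agreement is not independent evidence of reproductive isolation, but it is adequate for a shortlist.

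Whole animals also bring gut contents and other foreign DNA, which could produce a clade that both methods support strongly. To distort the shortlist, those sequences would have to pass the contaminant checks as nemertodermatids. That is unlikely, since prey or fungal ribosomal sequences should be conspicuously different.

The two methods should therefore pick out much the same groups, with posteriors generally higher than the corresponding bootstrap proportions. As a rough guide, distinct lineages should get 90–100% and posteriors near 1, while shallower clades may get 60–85% with posteriors of 0.95 or more. Disagreements should concentrate on short branches and within candidate species. LSU will probably resolve more groups than SSU, so requiring both makes the shortlist conservative, and the plan is sound for that purpose.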